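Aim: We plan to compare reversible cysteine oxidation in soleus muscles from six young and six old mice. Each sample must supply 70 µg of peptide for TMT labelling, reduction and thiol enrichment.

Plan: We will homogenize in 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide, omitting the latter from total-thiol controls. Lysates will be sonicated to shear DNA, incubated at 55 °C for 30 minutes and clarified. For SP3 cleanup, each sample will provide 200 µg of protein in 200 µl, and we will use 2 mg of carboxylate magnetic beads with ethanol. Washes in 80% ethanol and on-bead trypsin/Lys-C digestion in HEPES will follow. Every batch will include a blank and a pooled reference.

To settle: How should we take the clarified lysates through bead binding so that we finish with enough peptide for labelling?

We need 70 µg of peptide from 200 µg of protein, so a recovery of 35% will do. Our protein is at 1 µg/µl and we have ten times its mass in beads, both comfortable conditions for SP3. Ethanol drives protein to aggregate on the beads, so the question is whether anything in our lysate would prevent that or make the aggregate hard to digest.

SDS and Triton keep protein soluble and could oppose capture, but an equal volume of ethanol dilutes each to 0.5% and disrupts their micelles. The MES is concentrated enough to screen charges on the beads, and pH 6.0 is a little below the usual binding range. That would matter more if capture depended mainly on charge, but we expect aggregation to dominate. Raising the pH would also have a cost, because 100 mM N-ethylmaleimide would react more readily with lysines, which we need for both cleavage and TMT labelling.

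Carboxylate beads can collect DNA in ethanol too, and long strands make sticky clumps that wash and digest poorly. Our sonication already deals with that. Leftover N-ethylmaleimide could cap the thiols we later release, but it is soluble in ethanol and should leave in the washes, along with the detergents. The total-thiol controls may form some disulfides on the beads, which the later reduction should reopen. Neither MES nor HEPES has an amine that would consume TMT.

Old soleus may contain more insoluble collagen, but we measure out our 200 µg after clarification, so that loss does not come out of our margin. None of this gives us a reason to alter the method, and we are fairly confident of exceeding 70 µg, although the exact yield remains an expectation.

We will go ahead with ordinary SP3 binding at the existing pH. We will rinse 2 mg of beads in water, remove the liquid, resuspend them in the 200 µl of lysate and add 200 µl of absolute ethanol to reach about 50%. After five to ten minutes at room temperature with shaking at about 1,000 rpm, we will collect the beads on the magnet, wash three times with 80% ethanol and proceed to digestion as planned.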